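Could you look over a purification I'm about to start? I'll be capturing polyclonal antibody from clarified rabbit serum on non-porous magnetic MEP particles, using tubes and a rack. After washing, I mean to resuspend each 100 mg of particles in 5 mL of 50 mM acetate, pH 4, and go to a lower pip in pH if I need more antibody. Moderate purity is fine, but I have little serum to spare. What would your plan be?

Put 0.5 M acetate, pH 4, up against your usual buffer before you touch the pH. You will have 20 mg/mL of particles, and there one round of 50 mM gets back less than a fifth of the bound antibody. Tenfold stronger acetate gets back about three-quarters, at the price of purity falling from over 90% to about 75%.

Mix it from roughly 0.08 M sodium acetate and 0.42 M acetic acid, and bring it to pH 4. As results aren't uniform across labs, take two small, equal portions of your loaded particles and shake one in each buffer for ten minutes at 20 mg/mL. Check the purity and pH of the eluates, and quantify antibody with a specific assay, since more albumin comes off too.

If the weak buffer gives you enough, carry on with it. If it disappoints and its eluate is well above pH 4, you could try titrating the slurry. Otherwise, give each 100 mg two ten-minute elutions in 5 mL of 0.5 M acetate, and expect about 90% of the bound antibody in the pool.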